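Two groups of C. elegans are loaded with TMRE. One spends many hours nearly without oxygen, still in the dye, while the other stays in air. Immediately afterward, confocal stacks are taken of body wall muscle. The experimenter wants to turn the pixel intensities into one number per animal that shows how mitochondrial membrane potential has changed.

Begin with the sources of the light. Polarized mitochondria accumulate TMRE, giving a background-subtracted intensity I. Severe hypoxia also produces mitochondrial protein aggregates, even in wild type, which TMRE stains as puncta. Whether that staining reflects potential is unknown.

Let puncta cover a fraction f of the mitochondrial mask at intensity rI. Then:

mean = (1 − f)I + frI = I[1 + f(r − 1)].

In air, f is nearly zero, so the extra factor survives normalization to controls. Suppose f = 0.125 and r = 3. The factor is 1.25, and a real fall to 80% of control reads as no change.

Recovering I therefore means driving f toward zero. In unsaturated single slices, mask the mitochondria, including dim ones. Detect compact, locally bright spots with identical settings for both groups, dilate them by one resolution width, and remove them. Take each worm's remaining median, which resists missed spots, and divide by the same-day control value. Report puncta counts and excluded area separately. Since the real bias is unmeasured, compare results with and without removal.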